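Reading boiled spore extract in ultraviolet light is intended to measure dipicolinic acid, a major component of bacterial spores. Against a buffer blank, however, mutants with almost none can read high, because unidentified substances also absorb. An unboiled portion of each preparation is a more informative control.

A blank can also fail over time. When crosslinking in silk and tissue-matrix gels is followed by fluorescence, the reagents reduce the matrix's own glow, possibly through oxidation. Peroxide-free wells miss this loss. In both assays, the convenient reference omits something that the real sample contributes.

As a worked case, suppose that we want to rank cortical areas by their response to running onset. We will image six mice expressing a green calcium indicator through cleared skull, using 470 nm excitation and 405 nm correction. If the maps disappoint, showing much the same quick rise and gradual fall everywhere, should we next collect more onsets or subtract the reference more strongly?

Both options trust a reference measured under different conditions from the signal, and whatever such a reference misses is assigned to the target. Blood is the extra absorber, running changes it as the reagents change the gel, and the 405 nm frames are the imperfect blank. Early activation may be exaggerated and regional differences obscured, although running does also activate cortex broadly.

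The next step is a better control. Through cleared skull, this rise and fall can occur with calcium-insensitive GFP, the rise perhaps reflecting vessel constriction. The reference cannot be presumed to capture it, because absorption and penetration vary with wavelength.

Image GFP-only mice matched in preparation, expression, optics and speed. Tune any correction on some and test it on others, where it should flatten both phases. Rank only regions that clearly exceed their GFP counterparts. Glass windows largely remove the early artifact, but the late decline still requires these controls.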